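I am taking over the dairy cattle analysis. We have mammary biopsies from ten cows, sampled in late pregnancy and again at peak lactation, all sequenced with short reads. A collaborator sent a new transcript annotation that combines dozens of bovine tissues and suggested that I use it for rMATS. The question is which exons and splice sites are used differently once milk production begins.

What will all those other tissues do to my results? Their isoforms become rMATS event templates whether or not the udder makes them. I should expect noticeably more significant calls, including real discoveries and events with a nonexistent path. Lowering the P threshold will leave some of those false events standing.

I'll make two runs on one set of alignments, so mapping stays fixed. One gets the collaborator's file, and the other gets isoforms supported at either time point. I must trim lightly, since omitting real isoforms loses real events. Matching by coordinates, with path labels allowed to swap, will reveal the calls peculiar to the larger file.

The decisive work is checking each path. Mammary long reads would be best. Without them, I need split reads over every defining junction, because an inclusion total can hide a missing one. Pooling time points protects lactation-only forms.

These checks aren't a proven filter, so I'll tabulate unsupported over total significant calls for both runs, vary the minimum read count, and confirm the main findings by RT-PCR.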